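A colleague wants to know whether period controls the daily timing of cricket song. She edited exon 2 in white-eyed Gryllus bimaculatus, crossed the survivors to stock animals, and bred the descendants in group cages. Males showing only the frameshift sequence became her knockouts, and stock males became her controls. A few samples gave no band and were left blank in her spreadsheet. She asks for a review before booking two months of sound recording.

Neither group is ready for recording. This strain can already carry a large period deletion that removes exon 2 and, when homozygous, resembles an engineered knockout. Her blank entries could be such homozygotes, and any among the controls could shrink the apparent effect on song. Dropping them is not enough, because a deleted chromosome contributes nothing to a trace. A carrier reads as wild type, and an edit opposite the deletion reads as homozygous.

She should first repeat the blank samples with exons 2 and 3, the retained exon 1, and an unlinked control. If only the last two amplify, she should suspect the deletion and confirm it by sequencing cDNA between exons 1 and 16.

Most importantly, she should measure exon 2 against a single-copy autosomal gene by digital PCR in all breeders and recording males, placing the assay clear of her edit. Ratios near 1 pass, while 0.5 indicates a carrier. She should then rebuild both groups from cleared single pairs, checking that both parents of each knockout carry the frameshift.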